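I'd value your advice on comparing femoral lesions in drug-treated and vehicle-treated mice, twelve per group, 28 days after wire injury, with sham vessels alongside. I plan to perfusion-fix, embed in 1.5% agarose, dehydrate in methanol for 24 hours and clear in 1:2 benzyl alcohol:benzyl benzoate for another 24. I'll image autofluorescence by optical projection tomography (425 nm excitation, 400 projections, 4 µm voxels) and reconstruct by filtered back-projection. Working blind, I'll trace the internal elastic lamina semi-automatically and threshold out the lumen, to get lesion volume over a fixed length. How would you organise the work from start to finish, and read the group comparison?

I first wonder whether the optical boundaries will match the tissue. Fixation adds autofluorescence and elastin is bright at this excitation, which helps me find the lamina. Blur and thresholding might shift an edge by roughly a voxel or two. That matters for a very thin lining, but established wire lesions are typically tens of micrometres thick. To create a drug effect, the error would have to differ substantially between groups, which seems unlikely with common settings.

Methanol extracts water and lipid, and the clearing mixture removes more lipid, so I expect shrinkage. These lesions are mostly smooth muscle and matrix, however, so both groups should shrink similarly. Agarose supports the vessel and clears with it, provided dehydration is complete. Retained blood would absorb violet light and obscure the lumen, but good perfusion should deal with that.

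I would flush and fix at consistent pressure, excise the same segment with a branch landmark, and embed it straight without bubbles. I would process mixed batches of drug, vehicle and sham vessels, changing the methanol during dehydration and clearing in glass, since the solvent attacks some plastics. After checking rotation-axis alignment, I would image and reconstruct identically, then subtract lumen from the volume inside the lamina over the same landmark-anchored length. Shams should read near zero, and sectioning a few scanned vessels would confirm the boundaries.

I would go ahead, comparing one volume per mouse and reporting the difference with its confidence interval, alongside lumen volume. A lower treated value would indicate less neointima at day 28, with absolute volumes understood as those of cleared tissue.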